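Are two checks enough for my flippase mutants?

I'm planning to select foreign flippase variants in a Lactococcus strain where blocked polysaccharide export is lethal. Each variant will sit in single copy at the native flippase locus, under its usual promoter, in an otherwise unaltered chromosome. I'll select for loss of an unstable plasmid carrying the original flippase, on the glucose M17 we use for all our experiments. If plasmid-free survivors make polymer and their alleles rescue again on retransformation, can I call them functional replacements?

Yes. Those checks fall short when hits are selected with the pathway's initiating enzyme under an inducible promoter and then used with native entry. That is how most pneumococcal Cps23BJ variants can pass retransformation yet fail to transfer.

Your initiating enzyme is untouched, your variants have native expression and dosage, and you select on the medium you will keep using. The selection therefore already tests the conditions you care about, and another test strain would add nothing. Discard survivors without polymer, retransform the remaining alleles, and report those that rescue again as functional replacements.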